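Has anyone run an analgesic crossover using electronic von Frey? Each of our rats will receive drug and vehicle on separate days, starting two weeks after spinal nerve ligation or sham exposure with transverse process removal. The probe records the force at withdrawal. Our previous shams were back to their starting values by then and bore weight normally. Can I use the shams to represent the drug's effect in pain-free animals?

You need another measurement first. Your probe's trial ends at withdrawal, so it never samples stronger forces. Shams can have normal readings at two weeks while remaining hyperalgesic on the operated side.

Add naive rats and test both hind paws with manual filaments before surgery and again before dosing. Ascend from about 0.008 to 100 g, giving five applications per filament at least five seconds apart and noting passive lifts. Rate no reaction as 0, contraction alone as 1, withdrawal as 2, body retreat as 3, and licking or biting as 4.

For each paw, interpolate the preoperative force giving a mean rating of 1.2. From that fixed force to your strongest filament, calculate the area under max(mean rating − 1.2, 0) in both sessions. Subtract the earlier area, floor at zero, and keep the signed values for inspection.

Accept recovery only if the sham-naive confidence interval rules out a meaningful excess. Otherwise, label them surgical controls or consider starting at four weeks. Not every lab finds this effect, so check it locally.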